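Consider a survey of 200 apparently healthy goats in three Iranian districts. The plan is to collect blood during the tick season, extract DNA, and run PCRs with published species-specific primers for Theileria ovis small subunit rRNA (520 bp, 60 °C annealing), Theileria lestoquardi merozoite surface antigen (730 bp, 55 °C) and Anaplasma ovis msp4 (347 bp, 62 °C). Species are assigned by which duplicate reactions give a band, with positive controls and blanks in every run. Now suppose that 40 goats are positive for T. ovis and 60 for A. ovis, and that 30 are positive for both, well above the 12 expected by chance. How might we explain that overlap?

I start with the size of the association. A. ovis is present in 30 of 40 T. ovis-positive goats, or 75%, against 30 of the other 160, or about 19%. That is an odds ratio of 13. The expected 12 assumes that every goat has the same chance of infection, which is unlikely across herds and districts.

Could the primers be creating the overlap? Such assays are developed on reference isolates and small-ruminant blood, and rely on the target differing from host DNA and from other organisms present. Goat blood is the intended kind of material, although field samples may contain related Theileria or Anaplasma species. An occasional misassignment is possible, but these reactions target unrelated genes in a protozoan and a bacterium, with different product sizes. Cross-reaction would have to give convincing bands in many of the same animals to explain 18 extra double positives. I think that unlikely, and sequencing a few products would confirm their identity.

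I also wonder about poor extracts, since inhibition would make samples negative in both tests, and run controls would not reveal it. But for that alone to give 30 double positives, only about 80 of the 200 extracts could be working. A 60% failure rate is implausible for routine blood extraction.

Shared exposure easily has the necessary size. Both organisms are transmitted by ticks, notably Rhipicephalus species, and both persist in healthy carriers. Older goats and those in heavily infested or untreated herds will accumulate both, while sheltered animals will tend to have neither.

I would therefore read the overlap as real coinfection, most likely from shared tick exposure and long-lasting carriage. I would compare it within herds and districts, allowing for age, tick burden and acaricide use, and expect it to weaken. One infection might favour the other, but these counts do not show that, or that the same tick delivered both.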